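A detergent blank is meant to show how cells look when the tiny vesicles offered to them have been dissolved. Yet vesicle preparations briefly treated with detergent, then dyed and cleaned, can give cells nearly undiminished fluorescent spots. Whether surviving vesicles or protein clumps are responsible is unknown.

Similarly, ethanol preservation seems certain to expose bacteria in milk to the enzyme used to remove host DNA. For unexplained reasons, enough bacterial DNA can remain for sensitive detection. Both treatments erase less than their reputations suggest.

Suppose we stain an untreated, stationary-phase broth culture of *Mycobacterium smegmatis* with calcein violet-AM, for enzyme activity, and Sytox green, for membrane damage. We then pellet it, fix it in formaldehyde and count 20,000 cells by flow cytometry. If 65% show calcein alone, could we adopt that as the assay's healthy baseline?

Formaldehyde, like the detergent and ethanol, is easily credited with destroying a signal, here calcein. Excusing 65% that way could set the standard too low.

In *M. tuberculosis*, both stains withstand fixation, for unknown reasons. Exponential cultures read about 90–95% calcein-only and 0–5% Sytox-only, while 60–70% matches ageing cultures, where many cells carry both dyes. For *M. smegmatis*, age is therefore a suspect that needs testing. Stain an exponential culture beside the old one for an hour at 37°C, pellet, and fix in 4% formaldehyde for 30 minutes. Draw the Sytox boundary around the young culture's whole live cluster. If age is responsible, that culture should score much higher, with fewer double-positive cells.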